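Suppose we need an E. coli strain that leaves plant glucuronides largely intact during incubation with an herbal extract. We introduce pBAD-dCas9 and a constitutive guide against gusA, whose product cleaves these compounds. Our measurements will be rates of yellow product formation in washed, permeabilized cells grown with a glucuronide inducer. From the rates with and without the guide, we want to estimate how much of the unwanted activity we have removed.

Let A be induced activity, s the fraction remaining under arabinose, K the true knockdown, and b the assay background. The measured ratio is approximately (sA + b)/(sA/K + b).

Standard 0.2% arabinose makes s small, probably through catabolite repression, pushing even this matched comparison toward one. Omitting arabinose makes s equal one, while leaked dCas9 can keep K near 100.

Therefore, begin without arabinose. Since leakage depends on the construct, verify that the guide returns activity toward the level without glucuronide. Otherwise, titrate up from trace doses while requiring undiminished control activity.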